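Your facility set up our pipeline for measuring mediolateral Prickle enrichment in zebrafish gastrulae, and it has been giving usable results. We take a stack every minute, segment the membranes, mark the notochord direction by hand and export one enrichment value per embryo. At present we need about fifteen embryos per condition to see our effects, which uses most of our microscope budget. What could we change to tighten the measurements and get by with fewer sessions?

Your biggest saving is probably to image more embryos per session. Stacks a minute apart are largely redundant when reduced to one value, so try one every five minutes and cycle through six to ten embryos in an agarose mould. Check first by reanalysing every fifth frame of existing movies, and keep the faster rate only if you need tracking.

To reduce the number of embryos, find where the scatter comes from. Take about ten existing movies, have someone redraw the axis blind, and compare values from alternate frames and from separate halves of each field. Disagreement points to axis marking, image noise or too few cells, respectively. If all agree, the variation lies between embryos or clutches, and better images will help little.

I would expect stage and expression level to matter most. Prickle polarity changes through gastrulation, so average over a fixed window of 15 to 20 minutes timed from a landmark such as blastopore closure, at a constant temperature. Keep to the same germ layer and distance from the notochord. If you inject the reporter, calibrate the drop, use the lowest readable dose and set brightness limits in advance, because excess Prickle disrupts polarity. Mosaic labelling also lets you assign each border's signal to one cell.

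In the analysis, subtract background before taking ratios, exclude vertices and correct the axis for embryo tilt. Hand marking is usually adequate, as an error of five degrees barely changes a broadly binned score. Run sibling controls in every session and analyse log ratios with clutch as a blocking factor, keeping the embryo as the replicate.

Try the analysis changes on old data, then fix the rules before collecting more. Sample size scales with variance, so cutting the standard deviation by 20% takes you from fifteen embryos to about ten. If the scatter proves biological, keep fifteen, spread over at least three clutches, and take the saving from multiposition imaging.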